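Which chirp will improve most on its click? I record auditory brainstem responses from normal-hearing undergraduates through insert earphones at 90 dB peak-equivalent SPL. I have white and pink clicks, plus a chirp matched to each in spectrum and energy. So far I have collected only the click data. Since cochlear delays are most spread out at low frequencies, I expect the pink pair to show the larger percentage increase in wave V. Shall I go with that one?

Choose white. At this level, chirps shrink basal responses as well as realigning them, probably because intense low frequencies also excite the base, and the sweep separates that drive from the base's own frequencies. Pink enlarges this loss without raising the percentage apical gain, so even wave V benefits less.

The evidence is limited, so check. Record both pairs in quiet and in spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Subtract successive responses, align click and chirp within bands, and compute 100 × (chirp − click)/click from wave-V amplitudes. Negative basal values reveal the loss.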